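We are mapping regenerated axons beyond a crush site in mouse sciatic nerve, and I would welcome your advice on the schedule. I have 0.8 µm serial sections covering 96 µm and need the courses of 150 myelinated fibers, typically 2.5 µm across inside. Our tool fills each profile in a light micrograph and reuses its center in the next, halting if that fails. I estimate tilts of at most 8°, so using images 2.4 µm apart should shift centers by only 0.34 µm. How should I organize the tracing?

Comparing tilt displacement with radius is the usual way to choose spacing, but it assumes straight, uniform tubes. Your fibers meander and change profile, and alignment is never perfect. With interiors below 4 µm, those effects can consume the whole apparent margin. Tripling the gap is likely to more than triple halts per step, giving you almost half again as many corrections in total.

Schedule the complete 0.8 µm series. Acquire grayscale images at about 0.25 µm per pixel, giving ten pixels across a typical fiber.

Evidence for the exact penalty is slim, so check it if you still hope to save imaging. Follow the same fibers, with the finest fairly represented, along a short segment using all sections, then half, then a third. Judge by total halts. For the full job, allow 150 × image count × measured halts per fiber per image.

During tracing, draw circles where fills cannot work. Afterward, check for sudden changes in position or area and for traces that have slipped between neighboring sheaths.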